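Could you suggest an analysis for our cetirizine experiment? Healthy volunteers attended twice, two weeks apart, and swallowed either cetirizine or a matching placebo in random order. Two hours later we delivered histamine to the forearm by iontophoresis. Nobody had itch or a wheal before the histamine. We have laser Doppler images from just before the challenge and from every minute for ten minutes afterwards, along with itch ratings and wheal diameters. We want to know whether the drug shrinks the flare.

A direct paired comparison of cetirizine with placebo will answer your question.

The first thing I checked was how the pretreatment was given. When it is injected into the test skin, it can raise a flare of its own without any itch or wheal. Expect about 3 cm² from 100 µl of intradermal saline, and roughly twice that if it contains 1 mg of furosemide. Such designs need drug-only and saline-only sites before the challenge can be interpreted. Your volunteers swallowed their doses, so there is no injection flare at the forearm to separate out.

Proceed as follows.

1. For each visit, calculate the mean and standard deviation of the pixels in the image taken before histamine. Set the threshold at the mean plus two standard deviations.
2. In each later image, count the contiguous pixels above threshold around the histamine site. Multiply by the area of one pixel to obtain flare area.
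3. Plot area against time, and reduce each visit to one summary chosen before unblinding, such as mean area over the ten minutes.
4. Subtract each person's placebo value from their cetirizine value. Report the mean difference with its 95% confidence interval, allowing for visit order.
5. Analyse itch and wheal as separate outcomes, since neither has to follow blood flow.

A negative difference with an interval that excludes zero supports the ordinary conclusion that cetirizine reduced the histamine flare. You do not need extra injected control sites, and you should not deduct any of the figures above from your areas.

Those figures rest on limited evidence, and findings differ between laboratories. If you ever move to intradermal dosing, check them first by imaging drug alone and saline alone in your own volunteers.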